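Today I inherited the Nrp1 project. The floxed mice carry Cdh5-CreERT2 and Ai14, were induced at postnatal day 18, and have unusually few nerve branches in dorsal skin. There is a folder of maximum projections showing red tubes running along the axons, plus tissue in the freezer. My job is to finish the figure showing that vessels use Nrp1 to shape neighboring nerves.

Above all, I must arrange a deletion that separates endothelium from perineurium. This nerve sheath makes enough Cdh5 to be recombined in our mice, and its own receptors can influence branching. Evidence for that is thin, so Nrp1 needs its own test.

I'll request Krt19-CreERT, which leaves skin vessels alone. Because it marks perineurium patchily, I'll score branch points per labeled nerve, blinded, in mutants and reporter-carrying controls at the same hair stage. It hits follicles too, so their shape and cycling need checking. Fewer branches would point toward the sheath. No change would leave things open, and crediting vessels would still take an endothelial line proven to miss perineurium.

While those breed, I'll revisit the red tubes in individual optical planes with CD31 and neurofilament. A CD31-negative tube enclosing axons is sheath. I'll also sort red cells and measure Nrp1 in the Krt19-positive, Pecam1-negative population from both genotypes. If the non-endothelial cells never express it, or keep it, my worry recedes.

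For now, the legend says "Cdh5-expressing cells" and names both candidates.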